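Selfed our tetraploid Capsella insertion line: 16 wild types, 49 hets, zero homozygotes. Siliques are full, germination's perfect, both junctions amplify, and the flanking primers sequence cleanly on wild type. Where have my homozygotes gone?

They're most likely among your 49 hets. Tetraploid Capsella bursa-pastoris has two subgenomes, so if your flanking primers amplify the untouched homeolog, every homozygote still gives a wild-type band. Your 49:16 is almost exactly 3:1. A clean wild-type sequence doesn't exclude this, since the perfectly matched target can outcompete the homeolog there. Once both target copies are interrupted, the primers may amplify a same-sized homeolog instead.

Sequence the wild-type band from a dozen of your hets and compare it with both subgenomes. Plants giving only the homeolog's bases are probable homozygotes. If you find any, redesign with the 3′ ends on bases specific to the insertion's subgenome, moving further out if necessary. Do the same if the copies are identical over that stretch. Rerun the same DNA alongside a junction reaction, and about 16 of the 49 should lose the wild-type band. Keep one as a negative control. If specific primers prove difficult, measure junction dosage by ddPCR or qPCR, using the parent as your one-copy control.

If all twelve reads are clearly on target, suspect the insertion itself, possibly a lethal deletion or rearrangement. The counts alone don't exclude the 2:1 expected from homozygous lethality, but full siliques and perfect germination make that unlikely, unless seedlings died or small ones were skipped before genotyping. Failed transmission through pollen or ovules would give nearer 1:1.

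For an answer independent of the flanking primers, self a dozen carriers and score about 20 unselected offspring each by junction PCR, or use your selectable marker if you know there's only one insertion. Around four families should be all carriers, and those give you your homozygous seed stocks too.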